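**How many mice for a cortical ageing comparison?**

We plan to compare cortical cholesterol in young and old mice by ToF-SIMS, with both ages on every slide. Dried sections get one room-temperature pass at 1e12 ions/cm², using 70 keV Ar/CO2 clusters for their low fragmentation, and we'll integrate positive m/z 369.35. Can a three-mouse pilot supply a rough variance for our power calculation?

**Best answer**

Slide-to-slide variation is the usual worry, but having both ages on each slide covers that.

I'd look instead at picking a probe for how little it breaks. With exposure fixed, signal also depends on how much material gets released and charged, so a delicate method can deliver very few counts.

Your delicate method is Ar/CO2, which can leave grey matter nearly blank. Counting noise could inflate the pilot's relative variance and have you ordering unnecessary mice. Under your conditions, 40 keV C60 gives more m/z 369 despite fragmenting more, possibly because it sputters more.

Settle the beam before the sample size. C60 also nearly misses grey matter in some labs, so start with water clusters, about 20,000 molecules each at 70 keV. Run the beams at matched dose on spare tissue, averaging counts/(dose × area) over about five areas each in cortex and corpus callosum. Then run the pilot with a beam that shows cortex clearly.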